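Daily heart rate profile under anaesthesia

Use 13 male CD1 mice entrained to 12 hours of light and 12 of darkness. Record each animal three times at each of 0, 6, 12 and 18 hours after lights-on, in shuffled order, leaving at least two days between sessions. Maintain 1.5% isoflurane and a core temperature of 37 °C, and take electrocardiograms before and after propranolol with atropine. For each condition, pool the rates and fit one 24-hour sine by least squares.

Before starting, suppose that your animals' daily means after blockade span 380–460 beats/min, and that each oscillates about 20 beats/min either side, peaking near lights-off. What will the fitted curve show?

My first thought is that the 80 beats/min spread between animals is twice the 40 beats/min swing within each, so I should check whether pooling could bury or invent a rhythm. It could if fast mice were overrepresented at certain times. Here, though, every mouse contributes three recordings at every time, so the same baselines enter all four averages. They set the height of the curve and cancel from the differences that determine amplitude and phase. Even losing one recording from an extreme mouse would move that time's average by only about 1 beat/min.

Next I wonder about differences in peak time, because averaging sines with different phases shrinks the amplitude. Halving it would take a standard deviation of roughly four and a half hours. These animals all peak near lights-off, and a scatter of one or two hours would cost only about 3–13%.

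The baseline differences will still appear as scatter around the curve. If I take their standard deviation as roughly 25 beats/min, they contribute a variance of about 625, against 200 from the sine. The fit might therefore explain only a quarter of the variance, or less with recording noise, while still estimating the average rhythm correctly. Giving each mouse its own intercept would provide more appropriate uncertainty and leave the fitted average curve unchanged.

So I expect the curve after blockade to centre on the average of the animals' means, around 420 beats/min if they are spread evenly, with an amplitude close to 20 and a peak about 12 hours after lights-on. It will run from roughly 400 at lights-on to 440 at lights-off, faithfully showing the shared rhythm within a broad cloud of points.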